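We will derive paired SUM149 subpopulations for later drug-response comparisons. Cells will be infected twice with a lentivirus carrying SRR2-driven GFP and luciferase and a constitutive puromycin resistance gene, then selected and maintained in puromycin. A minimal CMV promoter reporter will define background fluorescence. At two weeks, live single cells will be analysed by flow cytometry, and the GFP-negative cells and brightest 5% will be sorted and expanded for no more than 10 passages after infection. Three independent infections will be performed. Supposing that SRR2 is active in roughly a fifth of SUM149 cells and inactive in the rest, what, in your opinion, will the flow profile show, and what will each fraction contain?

The main thing that could spoil the pairing is dark cells that simply lack the reporter. To dominate the negative gate, though, they would have to survive puromycin in bulk. It normally kills untransduced cells within days, and continued selection also removes cells that lose or silence the whole provirus. Silencing of the reporter cassette alone remains possible, but should affect a minority over this period.

The double infection does something besides raising efficiency: it varies copy number, so the brightest cells will tend to carry more copies or favourable integration sites. That should mainly affect ranking among responders, since the minimal CMV control shows how much fluorescence arises without SRR2. Both fractions share the same puromycin exposure, so I see little reason for it to create the split.

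I would expect about 80% of cells to overlap the minimal CMV control, with roughly 20% forming a brighter shoulder or tail, probably without a clean gap. The negative fraction should contain mostly transduced cells with inactive SRR2 and little luciferase activity, plus a few weak responders. The brightest 5% will be roughly the top quarter of the responders, with high GFP and luciferase. That gives you the intended pair, and a quick flow check before drug testing will show any drift during expansion.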